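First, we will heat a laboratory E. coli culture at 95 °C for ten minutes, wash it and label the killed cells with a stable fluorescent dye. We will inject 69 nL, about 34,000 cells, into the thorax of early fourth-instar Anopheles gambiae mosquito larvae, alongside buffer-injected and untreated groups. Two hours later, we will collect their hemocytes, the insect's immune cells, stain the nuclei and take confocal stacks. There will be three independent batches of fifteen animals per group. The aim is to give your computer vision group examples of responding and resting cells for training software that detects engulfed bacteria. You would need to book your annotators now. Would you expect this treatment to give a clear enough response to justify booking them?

Heating at 95 °C kills E. coli and denatures its proteins, but leaves recognizable bacterial particles with peptidoglycan and much of their surface lipopolysaccharide. Mosquito hemocytes do not need their targets to be alive, and killed, labeled E. coli are a standard substrate for phagocytosis. Labeling after heating also spares the dye, so the preparation should be both visible and readily engulfed.

The dose corresponds to about 500 million cells per milliliter, an easily injected suspension. A larva has hemocytes numbering in the low thousands, so 34,000 bacteria provide on the order of ten per cell. Injection puts them directly into the hemolymph, and uptake begins within minutes. Two hours is ample for particles to accumulate, while a stable dye should remain detectable even if digestion has begun. Early fourth-instar animals are also not yet undergoing the extensive remodeling of pupation.

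Collection will miss many hemocytes because some are attached to tissues. Even so, recovering only a hundred cells from each of 45 treated larvae would give 4,500 cells. If just a tenth contained bacteria, there would be 450 positive examples across three batches, and both assumptions are conservative. Untreated larvae supply resting cells, while buffer-injected larvae show the effects of wounding without fluorescent bacteria.

Bacteria stuck to the outside of a cell could be mistaken for engulfed ones. However, hemocytes are several micrometers or more across, and confocal sections resolve depth to about a micrometer. Clusters lying beside the nucleus in the same planes should usually be distinguishable from peripheral particles. Some isolated bacteria at cell edges will be ambiguous, but that is ordinary annotation uncertainty and would not obscure the overall response.

A clear response is very likely, with many hemocytes containing fluorescent bacteria in the treated group and essentially none in either control. The experiment should provide enough distinct examples for training, so the annotators can be booked now and the work can proceed as described.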